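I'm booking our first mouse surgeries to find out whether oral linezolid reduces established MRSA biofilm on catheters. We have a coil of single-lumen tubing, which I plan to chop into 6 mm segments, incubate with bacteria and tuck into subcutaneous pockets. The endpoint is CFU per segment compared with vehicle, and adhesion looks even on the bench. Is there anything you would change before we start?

Cut each segment in half lengthwise before it meets the bacteria, and implant it hollow side down, directly on the tissue. Do the same for vehicle mice, and check that nothing has rolled over before closing.

A whole segment gets no blood flow, and invading tissue and immune cells clog its bore. That can protect the biofilm inside, so linezolid could appear to fail simply because it never arrived. How much this matters for each drug is poorly established, which you can address by piloting both shapes with and without treatment.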